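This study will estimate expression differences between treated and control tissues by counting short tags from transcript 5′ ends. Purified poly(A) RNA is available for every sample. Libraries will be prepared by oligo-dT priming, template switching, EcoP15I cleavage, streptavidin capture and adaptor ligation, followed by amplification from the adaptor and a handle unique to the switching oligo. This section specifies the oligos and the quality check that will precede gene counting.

Conventionally, only the switching oligo is biotinylated, which leaves the unmodified oligo-dT primer able to generate byproducts bearing its sequence. We will therefore place 5′ biotin-TEG on both oligos to suppress these products. Poly(A)-end fragments will also be captured, but they lack the switching oligo's handle and should not multiply exponentially. Because support for this modification is limited and qualitative, we will assume no particular reduction. Before any filtering, we will search pilot reads for the primer sequence and its reverse complement and report matching reads as a fraction of the total.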